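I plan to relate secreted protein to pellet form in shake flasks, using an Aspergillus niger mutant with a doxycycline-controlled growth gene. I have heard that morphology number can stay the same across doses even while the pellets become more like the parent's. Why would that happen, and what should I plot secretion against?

Its ingredients cancel. Lower aspect ratio raises morphology number, lower solidity reduces it, and uniform growth leaves it unchanged. In at least one such mutant, higher doses produce bigger, rounder pellets that fill their convex outlines less completely, so the score misses a real, partial recovery.

Compare diameter, area, aspect ratio and solidity individually with the parent's at every dose. Look at the pellet edges before calling lower solidity damage, since it probably reflects patches of near-normal hyphae, though misshapen cores could contribute. Then plot secretion against each measurement separately.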